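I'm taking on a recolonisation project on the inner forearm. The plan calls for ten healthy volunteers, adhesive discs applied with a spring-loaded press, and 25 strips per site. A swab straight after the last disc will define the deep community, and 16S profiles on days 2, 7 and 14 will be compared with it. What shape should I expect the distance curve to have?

My first sketch would be a falling line. But every point is measured from a sample taken at the bottom of an excavation. If the inhabitants live near the top, such a sample has little in it except what the swab and reagents bring.

Our discs could carry off nearly all the bacteria before the swab arrives. I'd then get a high, fairly flat curve, and might report failed recovery in skin that was recolonising normally.

On the upper buttock, bacterial DNA can be undetectable by about 15 strips, which is why 15 suits the wound and about 10 the deep baseline. Findings vary among labs even there, so for the forearm this is only a suspicion.

I'll test it with 16S qPCR after 0, 5, 10, 15 and 25 discs, alongside air-exposed swabs. The deepest level reliably above those blanks will be my reference, whatever depth we use for injury. Each baseline depth gets its own patch on one arm, and the other arm gets three wounds, one for each visit.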